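How can a molecule be plentiful and still escape detection? Biochemists catch engineered proteins on nickel columns by a small attached tag. Some proteins carrying positively charged peptides run straight through, possibly because the tag is hidden. An overnight soak in mild detergent improves the catch.

Cell biologists, meanwhile, recognise proteins with a fatty anchor by their movement into a detergent layer. When such proteins clump, some stay in the water and look anchorless, probably because the fat is buried. Unfolding them first sends nearly all into the detergent.

Both methods depend on reaching one small part of a molecule.

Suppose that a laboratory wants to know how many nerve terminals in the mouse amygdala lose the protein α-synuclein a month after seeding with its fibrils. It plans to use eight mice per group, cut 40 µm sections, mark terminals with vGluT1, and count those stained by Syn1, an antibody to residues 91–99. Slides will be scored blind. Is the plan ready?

Here too, a whole protein is judged by one short stretch, and whatever obstructs that stretch will register as a shortage. Syn1's binding site corresponds to the tag or the anchor, and it borders the tightly packed core of the fibril. Aggregation may hide it, though this is unproven. The seeded mice would be affected most, so terminals that are merely dimmer could be reported as empty.

Washing or unfolding could disturb the very location being measured, so the remedy here is a second viewpoint. Before starting, add an antibody to the protein's far end, such as Syn9027 against C-terminal residues 130–140. Use it on adjacent sections from every mouse, and fix each antibody's threshold from its own negative control. Report both estimates, leading with intensity, which agrees better than counts. A decline with both supports real depletion, while extra loss with Syn1 alone should be reported as possible masking.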